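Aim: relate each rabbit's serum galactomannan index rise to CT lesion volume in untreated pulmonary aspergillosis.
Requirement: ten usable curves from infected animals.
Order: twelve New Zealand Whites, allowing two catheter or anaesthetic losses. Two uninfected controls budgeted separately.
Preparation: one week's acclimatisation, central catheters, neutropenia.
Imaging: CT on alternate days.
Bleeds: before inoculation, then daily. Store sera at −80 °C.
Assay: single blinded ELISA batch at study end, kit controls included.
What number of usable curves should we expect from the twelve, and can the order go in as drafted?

Twelve minus two gives ten only if every rabbit that survives the procedures also produces a usable curve. That requires an established infection, a baseline from which galactomannan can measurably rise, and survival through enough scans to pair the rise with lesion growth. The order allows for none of these failing. Untreated aspergillosis in neutropenic rabbits can reach humane endpoints within days, and with alternate-day CT, an early loss may leave only one informative scan.

The baseline is a less obvious risk. Rabbits eat plant material that can contain galactomannan or carry mould, and cross-reacting antigen may reach the serum, particularly if the drugs used to induce neutropenia damage the gut. A modest, steady background can be subtracted, but a high or fluctuating one could obscure the rise. Neither a week's acclimatisation nor kit controls exclude this. The pre-inoculation bleeds and uninfected animals could reveal it, but with all assays at the end, they would do so too late to replace anyone. Storage at −80 °C and a single blinded batch are otherwise sound, and sera that read above range can be diluted and rerun.

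The facts given do not fix the yield, but the expectation should be below ten. Even with procedural losses alone averaging two in twelve, the chance of retaining at least ten is only about two thirds. If, as an illustration, another 15% of the survivors were unusable, you would expect eight or nine curves and reach ten only a little over a quarter of the time.

The order should therefore be amended. Seek approval for up to eighteen rabbits, which gives about a 95% chance at that illustrative yield, taking twelve first and the rest only to cover a shortfall. Also assay an aliquot of each baseline serum before inoculation. Proceed with animals that read low, and defer or replace those that read high, changing the feed and bedding first if several do.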